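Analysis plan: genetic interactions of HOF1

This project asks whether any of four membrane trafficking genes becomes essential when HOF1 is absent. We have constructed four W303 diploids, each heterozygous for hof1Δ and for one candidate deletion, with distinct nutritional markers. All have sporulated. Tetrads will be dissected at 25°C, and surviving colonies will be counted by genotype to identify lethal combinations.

We will dissect onto nonselective synthetic complete glucose plates and keep segregants on synthetic medium throughout scoring. At 25°C, YPD kills W303 hof1Δ spores, whereas most grow on synthetic medium, so missing double mutants on YPD would reveal nothing about an interaction. Each genotype's count will be divided by the wild-type count, with about one expected for unlinked genes and full survival. We will interpret absent doubles only where both single mutants are recovered well. Because the doubles' medium preferences are unknown, any lethality will be reported as specific to the conditions tested.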